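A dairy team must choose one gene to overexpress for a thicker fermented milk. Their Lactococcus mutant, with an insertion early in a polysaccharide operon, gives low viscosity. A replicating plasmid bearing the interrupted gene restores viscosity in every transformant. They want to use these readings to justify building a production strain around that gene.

Recovered viscosity reflects the supplied gene plus any downstream genes reactivated, as could happen through plasmid recombination with the chromosome. Every transformant may contain both contributions, so averaging cannot separate them. Crediting the first requires excluding the second, whose frequency is unknown.

Therefore, measure downstream transcripts in the assayed cultures against wild type, mutant and empty vector. Test for integration by junction PCR and for repair with primers outside the cloned region. If downstream genes stay silent, pursue this gene. If they reactivate, test them separately before choosing a target.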